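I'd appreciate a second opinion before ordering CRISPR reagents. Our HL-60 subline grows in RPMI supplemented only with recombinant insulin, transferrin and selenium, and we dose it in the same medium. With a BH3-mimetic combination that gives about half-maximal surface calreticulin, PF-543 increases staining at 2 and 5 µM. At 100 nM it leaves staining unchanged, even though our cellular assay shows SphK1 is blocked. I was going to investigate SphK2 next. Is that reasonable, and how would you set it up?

Go ahead with SphK2, and keep your current medium. PF-543 engages that isoform in cells at roughly 1.25–2.5 µM, which matches where your response begins, and you have already shown that inhibiting SphK1 alone does not reproduce it.

This reasoning would be doubtful if you treated cells in ordinary FBS. Serum brings its own sphingosine-1-phosphate (S1P), which may stand in for what SphK1 normally makes and hide a nanomolar response. Such cultures need testing in delipidated serum. Your RPMI and three supplements provide no S1P, so that extra work has no purpose here.

I would proceed as follows.

1. Disrupt SPHK2 with two independent guides, alongside a nontargeting control, and verify loss of the protein. Include SPHK1 knockout cells as a check on your drug result.
2. Confirm that the mimetic dose is still submaximal in each population, so that a ceiling cannot hide enhancement.
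3. Give vehicle, 100 nM, 2 µM or 5 µM PF-543, each with and without mimetics, for 20–24 hours. Consider the micromolar doses nonselective.
4. Measure calreticulin on cells with intact membranes. Within each population, divide the combination's signal by the mimetic-only signal. Also compare mimetic-only signals across populations, since the knockout itself may raise them.
5. Restore SphK2 with a guide-resistant construct to check that any change reverses.

If SphK2 loss alone reproduces the high-dose effect and PF-543 adds little more, SphK2 is the likely target. If the knockout responds only once you add 100 nM PF-543, both isoforms probably need to be blocked. If it still requires micromolar drug, look for an off-target action, because SphK2 is gone and SphK1 is already inhibited at the lower dose.

I would spend the budget on these genetic controls rather than on ABC294640. At micromolar concentrations, that compound also engages SphK1 and would leave the question open.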